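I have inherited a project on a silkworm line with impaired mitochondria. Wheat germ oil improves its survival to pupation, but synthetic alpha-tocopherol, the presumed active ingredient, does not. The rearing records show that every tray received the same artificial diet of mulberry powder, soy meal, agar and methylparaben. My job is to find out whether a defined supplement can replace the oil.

The obvious move is to raise the dose, but that could add toxicity. Methylparaben can stress mitochondria, and its combination with a mildly harmful preparation might cancel a benefit even where the oil works. That evidence comes from one fly mutant, so I need to check it in silkworms.

I will keep the dose and rear mutant and healthy larvae on plain, tocopherol and oil diets, each with and without methylparaben, in replicate trays monitored for mold. If tocopherol's survival advantage over the matching plain diet grows when methylparaben is omitted, that supports masking.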